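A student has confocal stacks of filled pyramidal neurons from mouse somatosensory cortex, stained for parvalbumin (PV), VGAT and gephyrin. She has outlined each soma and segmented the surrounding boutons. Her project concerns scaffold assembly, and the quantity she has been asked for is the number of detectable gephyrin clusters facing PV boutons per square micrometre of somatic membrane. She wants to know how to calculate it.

Visible pairs arise as N × f, where N counts synapses and f is the fraction showing gephyrin. Trouble arises when pairs stand in for N, because some somatic synapses lack detectable gephyrin. Labs differ on how many, so anyone claiming synapse totals should check with receptor staining. Here the requested quantity is the detectable clusters themselves, so gephyrin-negative synapses rightly contribute nothing. She should proceed as usual, counting somatic gephyrin clusters opposite PV/VGAT boutons and dividing by surface area. The result is gephyrin cluster density and needs no correction.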